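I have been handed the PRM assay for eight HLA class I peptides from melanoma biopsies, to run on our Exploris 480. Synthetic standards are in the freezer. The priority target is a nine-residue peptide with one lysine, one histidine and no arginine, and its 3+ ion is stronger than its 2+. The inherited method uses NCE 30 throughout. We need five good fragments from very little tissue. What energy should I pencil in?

I count two basic residues (Arg, Lys or His) against three charges. That spare proton probably makes backbone cleavage easy, so I will pencil in the mid-teens, about half the default. The 2+ may peak some ten units higher, though evidence for that gap is thin.

Needing five fragments tempts me toward 22, but several specific fragments can already be abundant near 16, and extra energy destroys the long ones. I will infuse the standard, sweep NCE 4 to 42 for each charge, and keep whichever setting makes the fifth strongest fragment most intense.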